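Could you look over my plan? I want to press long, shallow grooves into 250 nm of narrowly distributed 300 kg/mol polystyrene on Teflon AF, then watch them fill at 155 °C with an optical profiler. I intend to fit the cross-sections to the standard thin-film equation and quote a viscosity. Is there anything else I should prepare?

Prepare an identical grooved film on uncoated silicon and heat both together. Polystyrene steps slip on Teflon AF even while levelling slowly, with a slip length near 350 nm for chains this long. If your grooves behave similarly, theory predicts that a no-slip fit will give a viscosity about fivefold too low. One profile cannot reliably expose that error. Fit the silicon profile without slip to obtain surface tension divided by viscosity. Fix that ratio and the measured thicknesses, replace h³ with h³ + 3bh², and fit only the slip length b on Teflon AF. Quote the viscosity from silicon.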